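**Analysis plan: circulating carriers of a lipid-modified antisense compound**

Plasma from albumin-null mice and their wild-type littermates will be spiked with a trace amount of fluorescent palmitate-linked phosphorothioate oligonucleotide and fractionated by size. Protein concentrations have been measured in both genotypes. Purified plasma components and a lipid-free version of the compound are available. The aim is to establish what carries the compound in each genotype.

**Prediction.** We expect the dominant signal at 60–80 kDa in both genotypes. Assuming transfer to lipoproteins would overlook backbone binders, especially histidine-rich glycoprotein (HRG), which is scarcer than albumin but similarly sized and much tighter binding. Because supporting evidence is limited, we will test this expectation directly.

**Primary analysis.** We will determine both compounds' Kd values for HRG, transferrin, albumin, HDL and LDL. Components will be ranked by w = C/Kd, using each genotype's own binding-site concentrations to capture compensation. Predicted shares, w/(1 + Σw), will be summed by elution window and compared with integrated fluorescence.

**Controls.** Free probe and lipid-free compound will be run in parallel. Plasma titrations will compare overall affinity, and probe recovery will be recorded because complexes can dissociate on the column.

**Assignment rule.** Peaks will be labeled by size only, including those coinciding with albumin. A protein will be named as carrier only if selective depletion reduces the signal and add-back restores it. Conclusions will be restricted to trace concentrations, since scarce carriers may saturate.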